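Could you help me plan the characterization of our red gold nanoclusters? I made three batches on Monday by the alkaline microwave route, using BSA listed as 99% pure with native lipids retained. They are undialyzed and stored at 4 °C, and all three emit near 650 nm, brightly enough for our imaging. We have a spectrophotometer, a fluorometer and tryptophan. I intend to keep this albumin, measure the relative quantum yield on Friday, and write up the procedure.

Go ahead as you propose. Albumin choice deserves another look when the protein is of lower purity or has been defatted, since either makes the clusters dimmer. Defatted material is the case that calls for six equivalents of palmitic acid. Yours is highly pure and still carries its lipids, and supplementing such albumin has no established benefit.

1. Keep Friday's booking, because clusters stored this way are brightest at about four days.

2. Dilute each batch and the tryptophan until their absorbances at 280 nm are below about 0.1, and record those values.

3. Excite everything at 280 nm with identical settings. Subtract blanks, correct for detector response, and use a suitable long-pass filter for the red scan to block second-order ultraviolet light.

4. Integrate the cluster band without the protein's own fluorescence, and integrate the standard's band separately.

5. Compute QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², with I for emission area, A for absorbance, n for refractive index and r for tryptophan. The last factor is essentially one for dilute aqueous samples.

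Report the mean and spread, together with the albumin grade and sample age.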